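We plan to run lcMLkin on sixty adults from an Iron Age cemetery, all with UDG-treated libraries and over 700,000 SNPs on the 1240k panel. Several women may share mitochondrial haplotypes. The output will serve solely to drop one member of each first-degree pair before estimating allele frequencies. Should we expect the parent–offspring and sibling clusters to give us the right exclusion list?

Deamination would be most people's first concern, but UDG treatment largely deals with it. What catches my eye is the sorting of pairs by a genome-wide estimate, since an error can carry a case into the neighbouring group without making it look odd. In lcMLkin, the estimated unshared fraction, k0, can run high enough to put a parent and child among siblings, even at good coverage and for unknown reasons. In a pedigree, that merges two generations.

To do harm, though, the two labels must lead to different decisions, and yours lead to the same one. A mother and daughter labelled as sisters are still a first-degree pair, and one of them still leaves the dataset.

So yes, expect the same list whichever of those clusters a pair occupies. Pool the two, keep the better-covered member of each pair, and go on to your allele frequencies. You have no need to resolve the relationship types.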